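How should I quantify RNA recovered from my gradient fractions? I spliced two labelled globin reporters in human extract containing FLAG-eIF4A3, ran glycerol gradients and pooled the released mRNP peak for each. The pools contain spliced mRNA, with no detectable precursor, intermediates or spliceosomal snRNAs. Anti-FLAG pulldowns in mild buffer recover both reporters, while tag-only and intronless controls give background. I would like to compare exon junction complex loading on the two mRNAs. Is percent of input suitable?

Bands like yours arise when eIF4A3 closes around the upstream exon during splicing, is locked there by MAGOH–Y14 and stays on the mRNA after release. Capturing the tag then captures that mRNA.

In an unfractionated reaction, there is another route to the beads. eIF4A3 associates loosely with splicing complexes and can recover stalled RNA that has no deposited core. Separating those signals calls for 1% Empigen BB, which removes the loose association and spares the clamp. Your pools, however, contain released mRNA with no detectable spliceosomes, so that route is absent. Percent of input from your mild pulldown is suitable.

1. Take comparable amounts of labelled mRNP from each pool. Reserve an input sample equal to 12% of the amount going onto the beads.
2. Bind each pool to the same quantity of anti-FLAG resin for the same time. Process the matching tag-only and intronless fractions alongside.
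3. Wash every sample identically in your existing buffer.
4. Treat pellets and inputs with proteinase K, extract the RNA and resolve it on one denaturing gel.
5. Measure the mRNA bands within the imager's linear range. If your existing gels include known input fractions and are unsaturated, you can begin here.
6. Calculate percent recovery as 100 × f × (P − B) / I. Here P is the pulldown signal, B is the tag-only signal, I is the input signal and f is the input fraction loaded, which is 0.12 above.
7. Repeat from independent splicing reactions and compare the reporters, showing the spread between repeats.

Normalising each reporter to its own input accounts for differences in splicing yield and label content. Describe the result as relative loading, because antibody capture is incomplete and untagged eIF4A3 in the extract also forms complexes. Use the same extract mixture for both reporters so that the tagged share stays constant.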